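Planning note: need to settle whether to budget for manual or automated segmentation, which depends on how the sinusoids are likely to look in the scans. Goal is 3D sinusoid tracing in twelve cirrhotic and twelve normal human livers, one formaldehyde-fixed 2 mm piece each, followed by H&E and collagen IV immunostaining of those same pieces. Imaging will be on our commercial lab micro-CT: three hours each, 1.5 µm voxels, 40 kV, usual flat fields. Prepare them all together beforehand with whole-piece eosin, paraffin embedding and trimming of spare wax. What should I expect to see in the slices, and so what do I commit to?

Sinusoids are roughly 5 to 10 µm wide, so an open one spans about three to seven voxels, and fewer after shrinkage or cirrhotic compression. That sampling is workable only if the lumen differs clearly from the neighbouring hepatocytes.

What would supply the difference? The lumens will contain wax or retained blood, and dehydrated tissue attenuates only modestly more than wax at 40 kV. Eosin's bromine can increase the contrast, but it takes heavy loading, far beyond what makes tissue pink. Here staining is followed by paraffin processing, whose graded alcohols extract eosin. A visibly coloured block could therefore be almost unstained to X-rays.

Would three hours compensate? A laboratory source delivers limited flux at this resolution, so noise could easily rival the contrast across a lumen. Flat fields correct uneven illumination and detector response without adding signal, and smoothing blurs channels this narrow. Phase effects might sharpen the edges, but that depends on source size and geometry and cannot be assumed.

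I would expect a clear tissue outline, larger vessels and perhaps fibrous septa, within grainy parenchyma where sinusoids appear intermittently or not at all. Neither a person nor an algorithm could reliably recover connectivity from that. Worse, narrower channels might disappear more often in cirrhotic tissue, making lost visibility look like lost connections.

Preparing everything together would expose all 24 pieces to this risk before the first image. Switching blindly to a heavy-metal stain is also unattractive, because those same pieces must still give usable H&E and collagen IV staining.

Commit to neither segmentation budget yet, and hold the batch. Take spare liver, ideally one normal and one cirrhotic piece, through the exact preparation and scan, then compare the slices with matching stained sections. If the sinusoids seen histologically can be followed through the volume, prepare the rest and budget for automated segmentation with manual correction. If they cannot, put that money towards synchrotron phase-contrast imaging, which suits paraffin blocks and allows histology afterwards.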